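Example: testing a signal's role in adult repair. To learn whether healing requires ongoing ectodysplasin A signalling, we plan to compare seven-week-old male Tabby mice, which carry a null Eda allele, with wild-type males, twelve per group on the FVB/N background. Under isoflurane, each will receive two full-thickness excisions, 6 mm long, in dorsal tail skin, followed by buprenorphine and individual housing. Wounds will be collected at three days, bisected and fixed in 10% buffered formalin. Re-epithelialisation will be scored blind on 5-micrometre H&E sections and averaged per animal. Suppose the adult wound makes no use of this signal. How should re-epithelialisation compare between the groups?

Your comparison assumes that the two groups start with equivalent skin and differ only in whether they can signal during repair. Tabby mice have lacked ectodysplasin A throughout development, though, and the tail is one of the sites where this matters most. Wild-type tail skin has regular rows of hair follicles, whereas Tabby tail skin essentially lacks them.

Follicles next to a wound supply keratinocytes to the advancing epidermis, alongside those from the epidermis between follicles. A full-thickness excision removes the follicles in the wound bed, but those around the margin remain and contribute within the first few days. Your wild-type mice will have that source of cells and your Tabby mice will not, regardless of whether the adult wound uses the signal.

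The remaining epidermis could compensate, and it should eventually close the wound. To erase the difference in your experiment, however, it would have to make up the shortfall by day three, when the epithelial tongues are still getting established. Tail wounds also contract little, so they depend heavily on this outgrowth. Matching age, sex and background does nothing to remove the anatomical difference.

You should therefore expect less re-epithelialisation in Tabby mice at three days, even if ectodysplasin A has no role in adult repair. That delay could easily be misread as a requirement for ongoing signalling. To test your question, let the skin develop normally and then remove the signal, either with a blocking anti-EDA antibody against an isotype control in adult wild-type mice, or by inducing Edar deletion shortly before wounding. Under your supposition, those groups should heal alike. If you keep the Tabby comparison, check follicle density in unwounded tail sections and treat any delay as the combined result of altered development and a possible adult role.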